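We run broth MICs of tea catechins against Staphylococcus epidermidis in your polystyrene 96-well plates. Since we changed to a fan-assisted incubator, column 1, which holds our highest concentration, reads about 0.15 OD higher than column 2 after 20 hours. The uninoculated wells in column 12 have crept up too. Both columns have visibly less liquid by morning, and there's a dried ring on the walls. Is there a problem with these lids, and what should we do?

The lids are probably fine. They fit loosely for gas exchange, so the fan is drying the outer wells. Column 1 probably also reads high because catechins brown and form haze in broth.

1. Incubate lidded plates in a closed box with damp towels, away from the fan.
2. Fill the perimeter with 200 µL of sterile water, and move samples and controls inward.
3. Subtract cell-free blanks at each catechin concentration, incubated alongside, and confirm endpoints by eye.

To check, weigh a boxed and an unboxed plate of broth before and after 20 hours. If the boxed plate loses more than about 5%, add sealing film. Should column 12 still rise, streak it for contamination. Repeat the affected MICs, since drying changed the concentrations.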